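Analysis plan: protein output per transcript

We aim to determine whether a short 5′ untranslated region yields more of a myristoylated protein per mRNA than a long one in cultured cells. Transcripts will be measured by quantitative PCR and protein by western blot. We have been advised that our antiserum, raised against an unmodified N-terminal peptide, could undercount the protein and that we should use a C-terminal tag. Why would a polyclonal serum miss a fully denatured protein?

Rationale. The cause is acylation that depends on Gly2. Denaturation unfolds a protein but leaves its amide-linked myristate attached, so the N terminus still differs from the immunogen. Nearby palmitoylation often requires myristoylation, and which lipid actually obstructs binding is unsettled. In short Plasmodium calpain fusions, this acylation hides intact protein from one N-terminal serum. We will regard our own protein as at risk without presuming failure. A weak serum band could otherwise be mistaken for poor output.

Measurement. Both untranslated regions will drive the protein with a C-terminal YFP, and each construct will have a G2A counterpart. Membranes will be probed with anti-GFP, stripped and reprobed with the peptide serum.

Serum comparison. We will calculate serum signal divided by tag signal for every lane. A wild-type value clearly below the G2A value will be reported as undercounting by the serum.

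Primary outcome. Output will be the loading-corrected anti-GFP signal divided by relative mRNA abundance. We will compare the two untranslated regions on that value, using the wild-type constructs.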